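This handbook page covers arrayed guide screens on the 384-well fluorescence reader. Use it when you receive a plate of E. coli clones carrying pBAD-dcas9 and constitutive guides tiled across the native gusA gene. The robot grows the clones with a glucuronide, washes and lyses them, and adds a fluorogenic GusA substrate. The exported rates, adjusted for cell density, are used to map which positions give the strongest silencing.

1. Fill wells with arabinose-free medium, because leaked dCas9 can suffice for roughly hundredfold silencing. Routine 0.2% arabinose can depress GusA everywhere, including matched controls, and flatten the map.
2. Test several likely strong guides first, with no-guide wells containing and lacking glucuronide, because adequate leak is not assured for every construct.
3. Divide the induced no-guide rate by each guide's rate. Run the whole plate unchanged if good guides approach baseline.
4. Introduce tiny arabinose doses only if all guides fail. Keep control rates intact, since no dose is known to be harmless.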